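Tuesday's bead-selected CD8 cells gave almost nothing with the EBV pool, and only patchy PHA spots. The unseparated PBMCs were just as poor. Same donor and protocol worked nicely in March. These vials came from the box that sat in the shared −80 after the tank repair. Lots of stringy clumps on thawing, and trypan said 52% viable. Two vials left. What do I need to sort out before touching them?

The cells were probably damaged by storage at −80 or warming during the move. With 52% viability and equally poor PBMCs, selection isn't the culprit. Move both vials to liquid nitrogen on dry ice, although that won't reverse the damage, and check the freezer log.

First, thaw an expendable vial from that box beside a properly stored control. If both fail, check your thawing and reagents. If only the boxed vial fails, arrange a fresh bleed or find unaffected stock.

If yours are irreplaceable, thaw one quickly, dilute into warm medium with about 25 to 50 U/ml Benzonase to limit DNA clumping, wash, rest overnight and recount. Skip selection and plate PBMCs. With viability below roughly 70% or weak PHA, treat a negative EBV result as uninterpretable.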